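# Assessing a CD16a shedding blocker in mice

In Fcγ receptor-humanised mice with subcutaneous tumours, a shedding blocker can prevent the CD16a loss that an opsonising antibody causes on blood NK cells, while the same combination lowers CD16a on tumour NK cells and macrophages. The combination still inhibits tumour growth, so staining only the tumour could make you reject an active blocker.

Surface levels reflect synthesis, internalisation, cleavage and which cells are present, so staining alone cannot prove that shedding has stopped or continued. The blocker inhibits cleavage in cultured NK cells and probably does so in blood. The tumour loss may involve internalisation or cytokines, but could still be shedding, through incomplete blocker occupancy or during tissue digestion.

## Procedure

Measure blood NK cells alongside the tumour. This costs one extra stain and can reveal rescue that tumour samples miss, though it does not show what the blocker does inside tumours. The dosing and panel below are a workable recipe.

1. Set up isotype, opsonising antibody, blocker and combination groups of 7–10 mice each.
2. Inject 0.1 mg of each antibody intraperitoneally on days 5 and 6 after inoculation, then weekly.
3. Collect blood and tumours on day 21.
4. Stain for viability, CD45.2, CD3ε, NK1.1, CD49b and human CD16, using a clone that does not compete with your blocker, such as 3G8 if compatible.
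5. Calculate the percentage of NK cells positive for CD16a in each tissue. Blood monocytes may have no loss to rescue.
6. Confirm that the opsonising antibody alone lowers blood NK CD16a relative to isotype, then test whether adding the blocker prevents this.

## Other systems

The pattern holds for the blocker F9H4 with cetuximab in LLC1-hEGFR tumours, but shouldn't be assumed with another partner antibody or model. In another model, a different antibody can raise blood NK CD16a without any blocker, and the fall isn't established in human tumours. By default, collect both tissues and keep the antibody-only group.

If your conclusion depends on tumour values, put blood aliquots through the tumour digestion with and without an ADAM17 inhibitor. If digestion lowers CD16a or erases rescue, fix the processing first. Otherwise, check blocker occupancy in the tumour before invoking other mechanisms.

## Choosing the readout

Tumour staining is right for asking how much CD16a infiltrating cells display, and tumour growth is right for efficacy. To test cleavage directly in culture, treat surface-biotinylated human NK cells with 5 ng/mL PMA for 4 hours, with and without 10 μg/mL blocker, and measure released CD16a. For systemic blocker activity, use blood NK cells, provided they show a loss to rescue.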